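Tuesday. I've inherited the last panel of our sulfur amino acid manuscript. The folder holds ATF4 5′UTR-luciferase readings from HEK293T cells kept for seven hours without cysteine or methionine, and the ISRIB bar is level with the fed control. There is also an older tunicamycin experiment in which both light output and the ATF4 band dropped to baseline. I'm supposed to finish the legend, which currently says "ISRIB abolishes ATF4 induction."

I need an ATF4 blot from starved cells, harvested alongside fresh reporter wells, before I keep "abolishes." Starvation raises this reporter only weakly, and ISRIB can erase that rise while the protein falls just partway. Agreement under tunicamycin can't settle it, though I'll repeat that pair to confirm drug activity. For each readout I'll calculate (starved − starved with ISRIB)/(starved − fed), checking that the denominator clearly exceeds noise. I can't predict the gap's size. Both numbers go in the legend, and the blot decides what I say about protein.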